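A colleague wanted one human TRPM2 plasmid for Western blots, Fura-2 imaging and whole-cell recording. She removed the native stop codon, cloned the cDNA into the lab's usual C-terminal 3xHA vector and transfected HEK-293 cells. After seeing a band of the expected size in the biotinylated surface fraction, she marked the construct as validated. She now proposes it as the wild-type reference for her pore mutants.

A normal surface band can come from a channel that barely opens. Human TRPM2 with a C-terminal triple HA tag reaches the membrane, yet loses nearly all its H2O2 response and much of its ADP-ribose current. Her reference would therefore be impaired from the outset. She should insert a stop codon directly after the first HA copy, which largely restores activity, and verify it by sequencing. Because complete recovery is unproven, she should compare Fura-2 responses and current densities with those of untagged and mock-transfected cells before making any mutants.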